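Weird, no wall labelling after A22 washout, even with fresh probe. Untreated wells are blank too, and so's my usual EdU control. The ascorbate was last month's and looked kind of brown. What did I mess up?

It's almost certainly the ascorbate. Brown means it has oxidised, so it can't generate the copper(I) that the click reaction needs. Blank untreated wells show that A22 isn't the explanation, and the blank EdU control points to the detection step they all share.

Your samples are probably recoverable, because the incorporated probe should still be there, unreacted.

1. Keep the fixed wells in PBS at 4 °C in the dark until you're ready.
2. Make fresh 100 mM sodium ascorbate, which is 20 mg/ml in water. The powder should be white or nearly so, and the solution essentially colourless.
3. Prepare your usual cocktail. A typical one is 1 mM copper sulfate, 5 to 10 µM dye azide and 10 mM ascorbate in buffer. If you use THPTA, premix it with the copper. Add the ascorbate last and use the mix within 15 minutes.
4. Wash the blank EdU control and one untreated well, then click them again for 30 minutes at room temperature in the dark. If both light up, do the rest with another fresh mix.

If EdU stays blank, first image a previously good slide to check the channel and light source. Then suspect the dye, making sure it's the azide partner for your alkyne labels and trying a new aliquot. After that, remake the copper and buffer, avoiding EDTA, which binds copper, and sodium azide, which competes with the dye. Borrowing a colleague's working reagents is the fastest fallback.

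Should EdU recover while the untreated wall stays blank, check permeabilisation and repeat the labelling on growing cells. Only once untreated cells label can you read anything into the washout wells. I'd use rescued samples for localisation and comparisons within the plate, but repeat the experiment before comparing intensities with earlier runs.

For next time, weigh 20 mg portions of dry ascorbate into tubes, so a fresh stock just takes 1 ml of water on the day.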